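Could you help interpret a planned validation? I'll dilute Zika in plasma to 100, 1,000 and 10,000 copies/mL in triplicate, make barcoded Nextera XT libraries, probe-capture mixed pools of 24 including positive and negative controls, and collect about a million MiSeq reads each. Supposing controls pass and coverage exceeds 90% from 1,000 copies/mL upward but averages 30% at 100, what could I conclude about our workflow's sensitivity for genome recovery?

I'd start with what these methods were built for. Nextera XT expects about a nanogram of double-stranded DNA, and capture works best on libraries containing many distinct target molecules. Plasma with a little Zika RNA offers neither in abundance. Assuming the usual cDNA step, extracting a few hundred microlitres at 100 copies/mL supplies only a few dozen genomes, before losses in reverse transcription and tagmentation. Capture cannot recover regions that never entered the library, so patchy coverage is what I'd expect there.

Pooling also relies on libraries being reasonably comparable, so I wonder whether the stronger samples could be starving the weakest. For probe competition to matter, viral fragments would have to use up a substantial share of the probes. These are normally in large excess, and even 10,000 copies/mL is a modest load. Competition for reads is more plausible, since captured reads tend to follow viral input. But the genome is only about 11 kb, so roughly 1,500 well-distributed reads of 150 bases would give 20-fold depth. That is just 0.15% of a million reads. An extremely strong positive control could take over a pool, but the stated read yield gives no sign of that. I think scarce starting molecules are the likelier limit, and heavy duplication within the covered regions would support this. In any case, mixed pools are part of the workflow being validated.

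I would conclude that the workflow recovers near-complete Zika genomes from spiked plasma at 1,000 copies/mL and above, and partial genomes at 100 copies/mL. The threshold for 90% coverage lies between those levels, with 1,000 the lowest demonstrated. I'd report that with the extraction volume, 24-library pooling, read count and minimum depth used to call a base, describing it as sensitivity for genome recovery, since detection alone evidently extends lower.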